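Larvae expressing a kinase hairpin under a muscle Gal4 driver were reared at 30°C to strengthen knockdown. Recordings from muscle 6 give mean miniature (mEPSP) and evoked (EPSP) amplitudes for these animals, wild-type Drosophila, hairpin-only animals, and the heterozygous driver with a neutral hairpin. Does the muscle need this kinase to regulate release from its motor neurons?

An evoked response is approximately quantal size times the number of quanta, so each junction's quantal content is mean EPSP divided by mean mEPSP.

Set wild-type size and content to 1. At 30°C, a driver alone can cut size to roughly two thirds. Compensation preserves the product, so content rises to about 1.5. A knockdown that abolishes compensation returns content to 1. Demanding a difference from both driver and wild type would therefore reject a real hit.

Dividing by the driver control removes this offset:

m = knockdown mEPSP / driver mEPSP

q = knockdown content / driver content

The relative EPSP is then about mq. When m falls, q ≈ 1/m means full compensation, 1 < q < 1/m means partial compensation, and q ≤ 1 means none was added. When m ≈ 1 and q < 1, either compensation or baseline release has fallen.

Heat can itself limit q, so repeat failures at 25°C, verifying knockdown and confirming that a comparable receptor impairment is compensated. Evidence for the offset is narrow and excludes RNAi, so measure yours against wild type.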